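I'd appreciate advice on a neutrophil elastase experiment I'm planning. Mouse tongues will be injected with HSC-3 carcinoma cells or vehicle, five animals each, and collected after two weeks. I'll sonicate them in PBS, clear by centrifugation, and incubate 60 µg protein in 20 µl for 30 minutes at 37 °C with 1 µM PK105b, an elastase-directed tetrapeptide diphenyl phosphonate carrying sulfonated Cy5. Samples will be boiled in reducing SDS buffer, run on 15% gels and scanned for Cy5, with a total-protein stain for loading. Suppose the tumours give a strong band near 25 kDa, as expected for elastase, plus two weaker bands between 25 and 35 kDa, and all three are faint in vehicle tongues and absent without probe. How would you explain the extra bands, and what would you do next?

Consider what elastase experiences during this preparation. Sonication releases it from neutrophil granules together with its relatives, proteinase 3 and cathepsin G. All then spend 30 minutes at 37 °C with 1 µM probe, long enough for even a less favoured protease to become covalently labelled. Proteinase 3 is the strongest candidate because it shares elastase's preference for small aliphatic residues and falls in your size range. It would also rise with neutrophil infiltration, so tumour enrichment does not identify a band as elastase.

Could proteins simply be holding the Cy5? The no-probe control cannot exclude that, but a dye-binding protein would have to keep its grip through boiling in SDS and electrophoresis. Sulfonated Cy5 is not very sticky, and noncovalently bound probe should be stripped away, so this is unlikely.

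Elastase also meets proteases and inhibitors from other compartments once the cells break. Clipping would generally give smaller products, and serpin complexes would run well above 35 kDa, so neither readily explains these bands. Differently glycosylated elastase remains plausible.

I would read the extra bands as other active serine proteases, most likely including proteinase 3, with elastase glycoforms as the alternative. Next, immunoprecipitate labelled lysate with antibodies against mouse elastase and proteinase 3, and scan the bound and depleted fractions for Cy5. Pretreat another aliquot with PMSF to confirm active-site dependence, and use mass spectrometry for anything unassigned. Meanwhile, quantify the 25 kDa band separately and describe it as elastase activity in lysate once its identity is confirmed.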